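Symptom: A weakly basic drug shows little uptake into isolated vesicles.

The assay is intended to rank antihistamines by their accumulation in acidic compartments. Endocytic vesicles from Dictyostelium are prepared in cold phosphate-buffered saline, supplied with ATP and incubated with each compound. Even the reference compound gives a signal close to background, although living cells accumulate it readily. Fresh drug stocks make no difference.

Suspect the saline. Monovalent ions exceeding about 25 mM can aggregate these vesicles and drain the acidity that traps weak bases. Extra ATP may not rescue them, so start again.

Use 210 mM sucrose and 20 mM HEPES throughout, with 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM fresh dithiothreitol, titrated to pH 7.3 with Tris. Avoid diluting the sucrose when adding drugs, and assay without delay.

Reports of this effect are inconsistent. Confirm it by comparing nigericin-sensitive uptake after isolation in each buffer at matching osmolarity.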